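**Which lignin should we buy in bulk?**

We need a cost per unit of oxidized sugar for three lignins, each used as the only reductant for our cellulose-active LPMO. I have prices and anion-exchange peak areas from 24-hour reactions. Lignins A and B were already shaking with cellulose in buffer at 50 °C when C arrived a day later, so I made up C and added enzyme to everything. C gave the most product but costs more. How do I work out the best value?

Divide the cost of the lignin in each tube by its blank-corrected oxidized peak area to get a relative cost, but rerun the assay first. Your current numbers may flatter C, because only C was fresh when the enzyme went in. A day in warm buffer with cellulose can depress the eventual yield even if you remove nothing. That would make A and B look more expensive per unit of product than they are.

Weigh all three dry, then give each replicate its buffer, cellulose and enzyme in quick succession. If a delivery is late, leave every lignin dry until it comes. Include a no-enzyme blank for each. Don't try to even things out by soaking or washing them all, since they may respond differently, and washing removes the soluble phenolics thought to deliver the electrons.

Reports on the delay are few and conflicting, so there is no correction factor to borrow. Check it yourself by running held and fresh replicates for the same time with enzyme. If held yields are clearly lower, plan for simultaneous addition at full scale too.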